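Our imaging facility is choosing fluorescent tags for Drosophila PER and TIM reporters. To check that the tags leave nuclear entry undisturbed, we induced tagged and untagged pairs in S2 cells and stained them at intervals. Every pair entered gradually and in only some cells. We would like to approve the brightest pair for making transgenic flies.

Entry requires TIM to bind importin α1. If importin is scarce, as seems true of some sublines, its supply can set the pace for every construct. Matching curves therefore cannot clear a tag.

It follows that you should vary that supply. Express the untagged pair with and without co-transfected full-length importin α1. If importin advances onset or raises the plateau, retest the tags under both conditions, since excess can also hide defects. This checks a thinly documented shortage directly. Fly period appears insensitive to extra importin, so validate reporter timing in pacemaker neurons.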